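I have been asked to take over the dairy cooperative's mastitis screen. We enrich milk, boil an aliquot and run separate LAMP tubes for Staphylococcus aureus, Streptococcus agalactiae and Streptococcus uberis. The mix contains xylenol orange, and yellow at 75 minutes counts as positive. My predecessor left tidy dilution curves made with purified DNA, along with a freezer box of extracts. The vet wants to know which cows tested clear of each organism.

The usual practice is to call every unchanged tube negative, but that treats a pH reading as if it were a DNA measurement. The mix has to fall from roughly 8.5 to under 6.7, and a sluggish reaction can accumulate product while stopping short. Milk extract might push one of my three primer sets into that state and leave the others alone. Neither the inherited curves nor a strong control would show it.

So my main job is to challenge each assay in milk. I'll take milk free of these organisms, spike replicate portions at tenfold levels from 1 to 10,000 CFU, and enrich and boil as usual. For every extract I want the colour, a gel of that same tube, and a qPCR result. I'll open the tubes in another room.

A ladder from a tube that never went yellow means the indicator missed real product. If only qPCR detects the spike, poorer amplification is more likely. Either way, I'll flag any assay whose colour limit is worse. Slow sets deserve particular attention, although a missing loop primer would only be a hint.

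For a flagged assay, I'll try 90 minutes and titrate the dye between 0.03 and 0.12 mM on weak positives, which too much dye can mask. I can't assume either change works, so each needs fresh spikes and negative controls.

Then I'll run the cows' extracts both ways. For each organism, sensitivity is the number positive by both tests divided by all qPCR positives, with a confidence interval. With few positives, a nonsignificant difference won't establish equivalence.

Negatives from flagged or unchecked assays get qPCR before the vet sees them, since a blank gel settles less. Any I can't retest will read "not detected by colour, unconfirmed". An assay that keeps pace with qPCR in milk can stand alone.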